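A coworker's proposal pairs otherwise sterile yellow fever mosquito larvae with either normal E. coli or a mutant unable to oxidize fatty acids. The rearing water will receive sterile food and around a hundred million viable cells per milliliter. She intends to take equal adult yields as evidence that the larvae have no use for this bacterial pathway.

Adult yields arise from both the strain and the amount added. β-oxidation knockouts match wild type at her dose but fall short from a small inoculum, so equality would not justify her conclusion.

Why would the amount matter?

That is unsettled. Abundant cells might supply enough metabolites to compensate, but the fix doesn't depend on that explanation.

She should test both strains at her dose and a low, plate-verified one, alongside axenic controls. She can start at 10³ CFU/mL, raising it if wild type supports development unreliably. She should count bacteria in water and larvae to catch poor growth or colonization, and only then judge the pathway.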